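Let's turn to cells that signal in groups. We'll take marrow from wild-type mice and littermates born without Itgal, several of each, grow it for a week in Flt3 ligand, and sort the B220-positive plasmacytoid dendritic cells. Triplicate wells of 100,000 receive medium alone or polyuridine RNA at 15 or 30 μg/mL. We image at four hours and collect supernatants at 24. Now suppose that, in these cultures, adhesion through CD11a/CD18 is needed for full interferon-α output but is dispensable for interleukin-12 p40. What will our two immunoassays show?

Deleting Itgal removes CD11a and therefore the CD11a/CD18 integrin, but a difference can appear only if the cells meet and are stimulated. Roughly, 100,000 cells of 8 to 10 μm diameter cover a fifth of a flat 96-well floor, and they settle within about an hour. That allows ample contact early in a 24-hour response. Crowding is unlikely to rescue the knockout, since touching a neighbour does not supply integrin engagement.

The RNA supply deserves a check. In an assumed 200 μL, each well receives 3 to 6 μg, or roughly 10¹¹ nucleotides per cell, so uptake will not exhaust it. Degradation matters more, because unprotected, unmodified polyuridine can be cut by serum nucleases within minutes. It needs the customary cationic carrier or a stabilised backbone. With either, these doses are generous. Failed delivery would leave both cytokines near baseline even in wild type, which could not be mistaken for a selective defect.

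Lifelong deletion might also alter TLR7 or its signalling proteins. To change the predicted pattern, that alteration would have to lower interleukin-12 p40 as well or offset the interferon loss. Nothing given suggests such a large change, and both genotypes are differentiated alike and sorted to equal numbers. Preserved p40 at both doses would argue against a general TLR7 or MyD88 defect, although it would not alone exclude one confined to the interferon branch.

With the RNA in an active formulation, the interferon-α assay should show clear induction in wild type and substantially less, though not necessarily none, in knockout cells at both doses. The p40 assay should show similar induction in both genotypes, provided supernatants are diluted into the assay's range. Medium-only wells should be near baseline for both, and the four-hour images will probably show smaller or fewer knockout clusters.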